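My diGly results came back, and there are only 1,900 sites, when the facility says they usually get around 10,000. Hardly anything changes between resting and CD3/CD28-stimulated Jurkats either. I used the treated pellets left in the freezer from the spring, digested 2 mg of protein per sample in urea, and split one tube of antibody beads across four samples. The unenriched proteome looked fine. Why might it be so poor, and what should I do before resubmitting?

My best bet is poor enrichment, since the normal proteome argues against gross degradation or failed digestion. A quarter tube of conventional beads can work well with 2 mg, but small bead volumes are easily lost or divided unevenly. Residual TFA also ruins binding. Lyophilize the desalted peptides thoroughly, confirm a pH near 7 after dissolving them in binding buffer, and dispense well-mixed beads with a wide-bore tip. Bind for two hours at 4°C, and measure peptide recovery beforehand, since your actual input may be much lower than you think.

Next is the history of the pellets. Months at minus 80°C are usually fine, but slow harvesting or thawing lets deubiquitylases strip ubiquitin while leaving the proteome intact. Lyse straight into fresh 8 M urea with 50 µM PR-619 and 5 to 10 mM chloroacetamide. Avoid heating urea, which carbamylates the diGly amine and impairs capture.

The benchmark may also be unfair. Ask whether 10,000 sites involved MG132, more input, fractionation or DIA. Check what your spring treatment included, too, because an E1 inhibitor would deplete sites. Pretreatment with a proteasome or p97/VCP inhibitor could blur differences, probably by leaving little free ubiquitin for the response to stimulation. That varies between systems, so if you used either, blot for induced ubiquitylation with and without it before using it again.

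The quickest diagnostic is the percentage of identified peptides carrying diGly, compared with the facility's norm. Abundant unmodified peptides suggest poor capture or washing, while a clean but weak run suggests low input or losses. Have them confirm that the search allowed at least two missed cleavages. Meanwhile, blot a leftover pellet beside fresh cells for ubiquitin conjugates and phospho-ERK.

The flat comparison may just reflect shallow coverage of abundant, stable sites, but absent phospho-ERK induction at an early time point would implicate the stimulation. I would make fresh pellets in triplicate, using crosslinked CD3/CD28 for about five minutes, then snap-freeze them and verify activation. Pilot one sample alongside the facility's control lysate before committing the rest. If only yours stays shallow, increase to 5 to 10 mg with proportionally more beads.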